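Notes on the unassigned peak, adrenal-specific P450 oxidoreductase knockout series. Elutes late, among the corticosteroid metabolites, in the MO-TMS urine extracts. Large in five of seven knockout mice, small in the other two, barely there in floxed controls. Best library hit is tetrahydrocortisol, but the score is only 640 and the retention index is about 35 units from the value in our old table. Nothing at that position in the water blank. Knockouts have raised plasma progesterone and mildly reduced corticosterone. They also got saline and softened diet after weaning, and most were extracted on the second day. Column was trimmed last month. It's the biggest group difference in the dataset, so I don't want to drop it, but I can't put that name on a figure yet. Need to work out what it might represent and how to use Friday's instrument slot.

My best bet is tetrahydroprogesterone with three additional hydroxyls, since mice hydroxylate excess progesterone extensively. It marks 21-hydroxylase deficiency in mouse urine, and that enzyme needs P450 oxidoreductase. It also shares tetrahydrocortisol's formula, C21H34O5, which would explain the hit, though the assignment is tentative in this knockout. Next is a hydroxylated tetrahydrocorticosterone, another isomer, then a diet or extraction artefact, which the water blank doesn't exclude. Tetrahydrocortisol itself is unlikely because mouse adrenals essentially lack CYP17A1, and trimming should barely move a freshly calibrated retention index.

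Before Friday, I'll plot the peak against plasma progesterone, sex and extraction day, checking what sets the two low knockouts apart. I'll also re-extract high, low and control urines together. Then I'll run:

1. Fresh alkanes and a tetrahydrocortisol standard, to replace the old table value.
2. A high extract alone and spiked with a similar amount of standard. Two peaks would exclude the name.
3. The re-extracts, randomised, with a process blank and diet extract, scanning to m/z 800. If the difference vanishes, it was the batch. My candidate's calculated ions are 683, 652 and 562, but tetrahydrocortisol and other isomers share them, so I'll compare whole spectra.
4. An aliquot made with ethoxyamine, since each derivatised carbonyl adds 14 mass units relative to the methoxime. I expect one.

Separating genotype from husbandry will need urine from floxed controls given saline and softened diet. If the peak survives these checks, it goes on the figure as "unidentified steroid" with its retention index and main ions, and I'll pursue accurate mass.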